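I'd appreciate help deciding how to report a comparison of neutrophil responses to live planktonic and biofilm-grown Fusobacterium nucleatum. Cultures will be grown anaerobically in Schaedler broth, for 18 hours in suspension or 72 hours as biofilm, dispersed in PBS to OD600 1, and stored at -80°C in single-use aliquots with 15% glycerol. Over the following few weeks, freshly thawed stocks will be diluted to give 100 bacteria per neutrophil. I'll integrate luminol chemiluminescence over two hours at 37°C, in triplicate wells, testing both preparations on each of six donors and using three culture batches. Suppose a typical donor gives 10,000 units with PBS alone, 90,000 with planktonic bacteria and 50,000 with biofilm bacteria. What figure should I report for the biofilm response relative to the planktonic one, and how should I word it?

Luminol reports largely myeloperoxidase-dependent oxidants, and with no bacterial stimulation I would still see 10,000 units. The induced responses are therefore 80,000 and 40,000.

I wonder about freezing, since the two preparations might survive differently. However, glycerol, single thaws and a few weeks at -80°C should limit losses, and dead bacteria still carry ligands that trigger neutrophils. To explain a halving, survival would have to differ greatly and the burst depend strongly on viability. I doubt both apply, though I would check post-thaw viability to support the word "live".

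I also note that matrix and clumps affect optical density, so equal OD need not mean equal cell numbers. That could matter for a claim about potency per bacterium, but it leaves a comparison of OD-matched preparations valid.

I would report 50%, from (50,000 − 10,000)/(90,000 − 10,000), calculating it within each donor before summarising all six. My wording would be: "Dispersed biofilm-grown F. nucleatum elicited 50% of the PBS-subtracted, two-hour integrated luminol response to planktonic bacteria, using freshly thawed, OD-matched stocks at a nominal 100 bacteria per neutrophil."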